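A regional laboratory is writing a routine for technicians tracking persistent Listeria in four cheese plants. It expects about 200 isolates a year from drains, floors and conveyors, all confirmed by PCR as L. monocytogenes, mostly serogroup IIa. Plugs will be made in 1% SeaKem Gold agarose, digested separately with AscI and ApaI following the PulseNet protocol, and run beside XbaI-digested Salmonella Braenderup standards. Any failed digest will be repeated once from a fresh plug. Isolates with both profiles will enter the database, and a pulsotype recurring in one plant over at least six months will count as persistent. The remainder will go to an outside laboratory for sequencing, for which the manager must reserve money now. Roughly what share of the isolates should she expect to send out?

The share depends on how many isolates still lack one or both profiles after a repeat. Ordinary failures arise from poor lysis, inadequate washing or weak enzyme. Assuming that 5% of digests fail and that repeats are independent, 0.25% fail twice, or about 0.5% of isolates across two enzymes. That figure omits the tendency of a difficult isolate to be difficult again. If a quarter of failures recur, the loss becomes about 2.5%. Reaching 10% on that basis would take a first-pass failure rate near 20%, which would signal a laboratory fault needing correction.

A fresh plug would not rescue a strain whose DNA is methylated at the recognition site or degrades during electrophoresis. This matters because the 200 isolates will not be independent, as persistent strains are collected repeatedly. If each plant supplied 50 and one refractory clone made up half of one plant's isolates, that clone alone would send out 12.5% of the total. Nothing stated excludes this, but nothing points to it either. AscI and ApaI are the standard pair because they resolve the great majority of L. monocytogenes, including the IIa strains common in food plants. The familiar cytosine methylation of some serotype 4b strains affects GATC sites, which neither recognition sequence contains. Clonality therefore widens the range of outcomes without making a large loss the likely one.

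Misidentified organisms should contribute little, since every isolate is confirmed by PCR. Closely similar patterns might weaken a claim of persistence, but those isolates still have both profiles and enter the database, so they add nothing to the sequencing bill under this routine.

The manager should expect to send out about 2%, or roughly four isolates a year. Confidence is fairly high that the share will stay below 5%, though the exact figure rests on assumed failure rates. Reserving money for ten isolates gives a reasonable margin.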